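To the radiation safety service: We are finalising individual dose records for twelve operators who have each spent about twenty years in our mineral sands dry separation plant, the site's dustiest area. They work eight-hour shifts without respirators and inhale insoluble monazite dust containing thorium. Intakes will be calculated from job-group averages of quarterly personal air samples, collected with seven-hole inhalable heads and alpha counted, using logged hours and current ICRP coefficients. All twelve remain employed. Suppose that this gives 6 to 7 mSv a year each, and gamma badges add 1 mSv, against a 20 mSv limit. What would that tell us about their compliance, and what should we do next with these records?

The arithmetic gives 7 to 8 mSv a year, but the larger component is a modelled intake that has never, on this description, been checked against the workers. Reaching the limit requires about 19 mSv internally, roughly three times the estimate. The issue is whether operators receiving that much could produce these same records.

Several possible errors are too small or do not apply. The gamma contribution is individually measured and would remain minor if doubled. Hours are logged, the coefficients are current, and no doubtful credit is taken for respirators. Alpha self-absorption in the collected dust can lower counts, but is unlikely to supply a factor of three alone.

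Representativeness is the harder problem. Quarterly sampling can miss the spills, cleaning and maintenance that contribute heavily to intake, and a group average conceals the consistently dustier worker. Seven-hole heads can also under-collect coarse dust, while conversion to dose depends on assumed particle size and breathing rate. These errors need not all run the same way, but together they could reach threefold for an individual. More samples of the same kind would leave several of them untouched.

An independent check is unusually feasible here. Insoluble thorium remains in the chest for years, all twelve have had two decades to accumulate it, and all are available. Exhaled thoron provides a sensitive measure of that retained material, whereas urine is a weak guide for such insoluble dust. Its calibration is uncertain and it reflects long-term intake, but it can expose a substantial underestimate.

These figures suggest compliance but do not establish it for each operator. Threefold underestimation is a credible risk, though unproven. Keep the records provisional and arrange calibrated thoron-in-breath measurements for all twelve, after time away from the plant. Have a dosimetrist compare the inferred lung burdens with those predicted from each exposure history, and reconcile the doses before signing off.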